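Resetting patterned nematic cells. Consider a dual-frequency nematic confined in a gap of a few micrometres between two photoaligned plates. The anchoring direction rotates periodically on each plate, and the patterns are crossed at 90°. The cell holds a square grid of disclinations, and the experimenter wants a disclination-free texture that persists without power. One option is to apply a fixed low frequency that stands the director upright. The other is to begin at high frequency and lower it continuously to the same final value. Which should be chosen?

An experimenter who sees the grid vanish under a fixed low frequency may wrongly record it as erased. Part of it can return when the voltage is removed, and stronger drive should not be assumed to make this reset reliable. The grid is probably protected by an energy barrier, with some of its structure surviving while the bulk reorients.

The second option leaves fewer defects, provided that the sweep passes through the crossover, where the dielectric anisotropy changes sign. Strong director fluctuations appear there and probably help break up the lines. The sweep changes several things at once, however, so copy the entire procedure before modifying it.

1. Choose frequencies on either side of the crossover at the working temperature. For mixture 1952H, the crossover is 1.74 kHz at 20 °C. Leave room for drift and for drive heating, which is considerable in mixture 1999A.
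2. Sweep downward at constant amplitude. For 1952H, use 8 Vrms and go from 5 kHz to 1 kHz.
3. Hold below the crossover, then remove the voltage. Allow tens of seconds for switching.
4. Let the cell relax and examine it at zero field. Include a view without polarizers, since disclinations can be faint between crossed ones. Expect a stable, largely disclination-free texture, although some defects can remain. Dark, winding bands between crossed polarizers are not disclinations.
5. If areas of grid survive, verify that the sweep crossed the crossover. The first adjustments to try are a slower sweep or a higher voltage.

Across 1952H and 1999A, this works for gaps of 3.3 to 5.4 µm and periods of 2.6 to 15 µm. Results depend on the mixture, thicker cells need more tuning, and much thicker cells, other crossing angles or chiral mixtures need their own check.

To erase an existing grid, choose the downward sweep and assess it with the field off.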